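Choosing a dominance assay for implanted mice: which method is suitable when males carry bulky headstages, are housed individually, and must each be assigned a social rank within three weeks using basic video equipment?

I'd use the territorial urine marking assay. It needs no tube or physical contact, so headstages are at little risk, and it works in singly housed males. However, mice living alone have no standing hierarchy, so report the result as relative dominance among the opponents tested.

Assign sets of four, matched for age and weight, after at least a week of surgical recovery. Use the first week to habituate them and record each male's marking alone. Then place pairs on opposite sides of a perforated divider, over filter paper, for about two hours. Photograph the sheets under UV light and count marks blind in ImageJ. Dominant males scatter many small spots, especially along the divider, while subordinates leave a few pools near the corners.

Testing each mouse every other day covers all six pairings in a week, leaving the third week for a repeat. Rank by pairwise wins or David's score, and accept ties where the rounds disagree. Keep the time of day and water access constant, and pilot your paper first, since optical brighteners can hide the marks. The solo baseline helps separate a suppressed male from one that never marks much. Differences are clearest after direct encounters, so if pairs look alike, consider a brief supervised meeting beforehand, if your protocol allows it.

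The warm spot test is the best second measure if the males tolerate one another. Film four mice for 20 minutes on a cold floor with one warm spot big enough for a single animal, and score occupancy. Watch closely, as isolated males may fight. Pairwise competition for a familiar treat is better if you need repeated, timed events for neural recording, though it takes several days of training.

I'd choose the tube test only if you need comparison with published tube ranks. It requires a slot along the top for the implant, and snagging or guarding the headstage can decide the winner. Tube contests alone may also give strangers too little contact to form ranks. If the implants and your protocol allow, first have each pair meet once in each male's home cage, supervised, for 30 to 60 minutes, over about six days. Film these, as the more defensive male tends to rank lower. Then tube test daily for at least a week. The benefit varies between labs, so check that the order holds for four days.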